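Dear student,

A hasty reader, seeing nearly 90% viability, would call a batch of thawed cartilage microtissues healthy. Yet their entire surface can be dead, probably from an abrupt osmotic change, and surfaces are where they must fuse. Any overall figure can misrepresent one part when another part carries most of the weight.

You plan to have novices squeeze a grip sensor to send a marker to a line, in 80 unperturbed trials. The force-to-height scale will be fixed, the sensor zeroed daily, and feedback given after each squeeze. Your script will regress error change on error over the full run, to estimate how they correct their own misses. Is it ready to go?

Your full run joins scale learning to settled squeezing, as that count joins core to surface. The core carries weight through cell numbers, whereas learning trials carry it through large errors of one sign. In reaching, these lower the rate, so I suspect your script would measure acquisition and understate correction.

Change it first to use each person's steady state. Expand a window backward from the last ten trials, one at a time, and retain whichever gives the robust mean error its narrowest 95% confidence interval. Verify that those errors lie flat near zero, and regress robustly on them alone, with an intercept. Run both versions on pilot data, where the bias should appear as a lower full-run rate.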